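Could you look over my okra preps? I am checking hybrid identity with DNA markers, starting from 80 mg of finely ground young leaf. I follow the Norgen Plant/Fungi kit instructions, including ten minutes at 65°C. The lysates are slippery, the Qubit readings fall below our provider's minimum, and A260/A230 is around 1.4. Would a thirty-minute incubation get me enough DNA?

Try removing the heat first. In this CTAB kit, heating may bring more mucilage into solution and impair column binding. Young eudicot crop leaves often yield about half again as much without it, sometimes triple, though okra needs its own check.

Divide about ten spare frozen powders into equal halves. Lyse one half at about 25°C and the other at 65°C, both for ten minutes, then finish them identically. Compare Qubit yield and A260/A230 within each pair. If the unheated halves do better, extract your hybrids that way.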